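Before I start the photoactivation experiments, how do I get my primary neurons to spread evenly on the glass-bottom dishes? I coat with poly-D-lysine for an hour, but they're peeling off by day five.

Clean the glass and coat for longer, since peeling by day five usually means poor adhesion.

1. Plasma clean the dishes, or treat with 1 M HCl for an hour, then rinse thoroughly and sterilise.
2. Coat overnight with 0.1 mg/mL high molecular weight poly-D-lysine in 0.1 M borate, pH 8.5.
3. Wash three times with sterile water, because free polymer is toxic. Add 5 to 10 µg/mL laminin for two hours at 37 °C, keeping it wet.
4. Plate well-dissociated cells at about 50,000 per cm². Rock in a cross, since swirling piles them centrally, and let them attach for an hour before topping up.
5. Feed with gentle half changes, keeping the dishes well humidified.

If they still lift, replace the poly-D-lysine with 0.05% polyethyleneimine in borate, rinsed well.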